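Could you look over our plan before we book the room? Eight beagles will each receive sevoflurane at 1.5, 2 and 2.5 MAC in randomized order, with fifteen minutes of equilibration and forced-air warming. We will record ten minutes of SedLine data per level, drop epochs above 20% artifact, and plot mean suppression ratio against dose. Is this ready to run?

Most reviewers would ask whether dose is confounded with time under anesthesia, but your randomized order takes care of that. I would look instead at the exclusion rule, because it lets an instrument judge data quality while you measure the disappearance of its signal. When little real signal remains, background noise may dominate, and a valid recording can be marked as bad. Removing such records trims away one end of the very thing being measured.

For you, that end is the flattest EEG at 2 and 2.5 MAC. If those epochs go, the survivors will understate suppression, and the curve could show a plateau that isn't there.

Change that rule before you start. SedLine sometimes flags heavily suppressed EEG as artifact in motionless dogs. Under deep sevoflurane, artifact can average roughly a third to a half, well above both the awake value and your cutoff. The evidence is thin, and the noise explanation is untested. Nor does low artifact rule out heavy suppression, so don't treat it as a depth index.

Export raw EEG, suppression ratio, muscle activity and artifact together, and use a pilot recording to see where suppression begins and whether it gets flagged. Keep flagged stretches that are nearly flat with little muscle activity and acceptable impedance, and check dose and blood pressure when they appear. Reserve rejection for evidence of movement or electrode faults. Then summarize each dog at each level, report the data lost per level, and draw the curve both with and without exclusions.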